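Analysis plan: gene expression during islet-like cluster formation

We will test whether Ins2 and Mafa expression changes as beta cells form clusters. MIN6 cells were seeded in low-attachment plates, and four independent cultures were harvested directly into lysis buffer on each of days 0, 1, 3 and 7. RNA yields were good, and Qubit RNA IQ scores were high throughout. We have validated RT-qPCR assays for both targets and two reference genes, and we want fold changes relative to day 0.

All four time points will enter the standard analysis, with day 0 as the baseline.

That choice would be unsafe for islets newly isolated from pancreas, which carry over RNase-rich acinar cells. Neonatal pig islet RNA from days 0 and 1, for example, should be presumed degraded, with an RNA integrity number (RIN) of around 2 to 3. Limited evidence suggests that such RNA can earn an acceptable IQ while amplifying poorly, so it needs electrophoresis before use.

Our clusters are made from a cell line. There was no pancreas digestion and no acinar carryover, so the early harvests have no such extra source of RNase. We will therefore proceed as usual.

We will reverse transcribe equal RNA masses and review raw reference Ct values for stability. For each sample, ΔCt will be target Ct minus mean reference Ct. Subtracting the mean day 0 ΔCt gives ΔΔCt, and fold change is 2^(−ΔΔCt) for efficiencies near 100%. The report will state that quality was assessed by IQ, with integrity unconfirmed by electrophoresis.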